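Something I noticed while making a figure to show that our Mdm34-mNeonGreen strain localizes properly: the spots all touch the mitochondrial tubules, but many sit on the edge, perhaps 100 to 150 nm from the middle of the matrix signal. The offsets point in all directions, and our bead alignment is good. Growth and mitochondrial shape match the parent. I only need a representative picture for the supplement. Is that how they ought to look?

Yes, that's how they ought to look. Mdm34 sits at the outer membrane where it meets the ER, while your marker fills the matrix. A yeast tubule is roughly 300 to 400 nm across, so a spot 100 to 150 nm from its centre is about where you'd expect. Those that look centred are mostly on the top or bottom of the tubule. With good bead alignment, no preferred offset direction, and normal growth and morphology, you can go ahead and make the figure.

- Choose a cell with a typical number of spots, ideally showing both edge and centred examples.
- Use a single plane or a projection of a few slices, and say which, since full projections can create false overlaps.
- Show each channel in greyscale beside a green and magenta merge, with linear contrast adjustments, a cell outline and a 2 µm scale bar.
- Add an enlarged inset of one spot on the side of a tubule.

The legend could read, "Endogenously tagged Mdm34-mNeonGreen forms discrete foci along mitochondrial tubules. Growth and mitochondrial morphology matched the parental strain." That second sentence is worth keeping, because losing ERMES function produces rounded mitochondria, so normal tubules are good evidence that the fusion works.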